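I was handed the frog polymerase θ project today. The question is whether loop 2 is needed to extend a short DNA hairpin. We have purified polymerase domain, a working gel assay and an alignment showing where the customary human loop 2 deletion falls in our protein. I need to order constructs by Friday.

Most people would copy the human deletion and use a long duplex as the control. But those boundaries can remove a primer-binding arginine, whose loss alone might spoil hairpin extension while sparing duplex extension. I will locate that residue on a DNA-bound structure and order an interior deletion that keeps it, the customary deletion with and without it restored, and an alanine substitution in the intact protein. I will titrate each a thousandfold. If the interior deletion and add-back work while the point mutant struggles, the hinge explains the hairpin defect.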